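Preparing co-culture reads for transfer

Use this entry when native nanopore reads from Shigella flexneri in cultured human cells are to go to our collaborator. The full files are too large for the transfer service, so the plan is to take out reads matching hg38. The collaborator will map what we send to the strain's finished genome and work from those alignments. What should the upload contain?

These reads are headed for mapping to a finished genome, and that mapping will identify the bacterial ones. Leftover human reads cause trouble when the non-host pool is counted as bacterial or is assembled, where human repeats become false plasmids. Assembly calls for selecting reads with Dam methylation first. Here subtraction only saves space, so the ordinary procedure is right.

1. Align the run to hg38, to find the recognisably human reads that make the files so large.
2. Export every read that does not align. Apply no methylation filter, because the mapping needs none and short or site-poor bacterial reads would be lost for nothing.
3. Compress the export without subsampling it, so that the collaborator gets all the available coverage.
4. Name the file as non-host reads and state the host reference used, so that its contents are described accurately. Bacterial depth will come from the collaborator's alignments.
5. Generate a checksum so the transfer can be verified, and send the whole remainder.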